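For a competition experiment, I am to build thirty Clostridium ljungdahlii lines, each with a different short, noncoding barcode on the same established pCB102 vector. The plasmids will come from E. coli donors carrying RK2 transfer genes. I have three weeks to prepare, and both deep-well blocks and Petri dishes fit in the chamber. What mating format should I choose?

Harmful inserts are the usual anxiety with a set of constructs, but these barcodes encode no product.

Having so many samples tempts me towards small cultures mixed in wells, which would mean running a contact-dependent step in suspension. Cells surrounded by fluid are easily separated, whereas cells stranded on an absorbent solid probably stay together long enough to pass DNA. Wells would be the wettest option for my donors and recipients, and fresh agar only a partial improvement. I'd expect gaps throughout the collection and weeks of repeats.

Keeping water down matters more than convenience with this species, so each barcode gets its own dish. I'll pour rich, antibiotic-free 1.5% agar now, age it for two weeks, and make sure it is anaerobic. Transfer is too rare to skimp on cells, so I'll work in batches, allowing 40 mL each of recipient and washed donor per mating. The combined pellets will be spread in about 100 µL and left unbagged at 37 °C for 12–20 hours, to dry completely before I scrape them off for selection.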